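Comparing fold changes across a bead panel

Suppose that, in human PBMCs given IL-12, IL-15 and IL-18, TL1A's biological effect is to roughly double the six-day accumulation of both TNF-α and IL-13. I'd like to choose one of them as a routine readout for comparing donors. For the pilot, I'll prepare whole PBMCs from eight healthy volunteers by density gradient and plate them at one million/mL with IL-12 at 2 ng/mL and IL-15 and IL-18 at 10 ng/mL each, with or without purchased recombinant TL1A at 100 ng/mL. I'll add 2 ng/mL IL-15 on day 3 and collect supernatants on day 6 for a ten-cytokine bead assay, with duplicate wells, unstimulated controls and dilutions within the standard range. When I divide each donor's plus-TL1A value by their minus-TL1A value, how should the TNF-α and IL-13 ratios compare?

Dividing within each donor cancels the difference in absolute concentration between the two cytokines. Endotoxin in the TL1A could selectively inflate TNF-α through monocytes, but a typical low-endotoxin product, certified below 0.1 EU/µg, contributes at most roughly 1 pg/mL at your dose. That should add little to the substantial TNF-α already driven by IL-12, IL-15 and IL-18. The day-3 feed is shared, and both measurements will be within the standard range.

With that grade of TL1A, **both ratios should be about 2**, with some donor scatter, so choose whichever cytokine gives tighter duplicates and sits more comfortably above its quantification limit.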